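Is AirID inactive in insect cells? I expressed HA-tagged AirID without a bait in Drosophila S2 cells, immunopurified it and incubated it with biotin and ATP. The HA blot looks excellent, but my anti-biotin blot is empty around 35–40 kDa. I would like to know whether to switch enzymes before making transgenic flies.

A band there arises when a ligase attaches activated biotin to its own lysines. BioID and TurboID do this readily, but active unfused AirID gives no detectable band, although its bait fusions can. Your blank therefore cannot diagnose inactivity.

The evidence covers few expression systems, so test your preparation directly. Add biotin, ATP and an AviTag protein of a different size, alongside a no-enzyme control. Enzyme-dependent labelling at the substrate's size establishes catalysis. Before making flies, also confirm that a bait fusion labels a known partner above a free-AirID control.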